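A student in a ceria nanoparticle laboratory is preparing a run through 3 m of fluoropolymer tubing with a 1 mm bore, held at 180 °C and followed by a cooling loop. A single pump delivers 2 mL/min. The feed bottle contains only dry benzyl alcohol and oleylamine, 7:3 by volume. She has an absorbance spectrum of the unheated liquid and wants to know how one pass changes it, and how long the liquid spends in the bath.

Question 1. When does a reactor like this need more than a single liquid feed?

It needs help when a cerium precursor forms oxide particles in the hot organic medium, because that mixture clogs the tube when pumped by itself. Water is then introduced upstream and left to boil without back pressure, and the steam apparently moves the reacting droplets along.

Question 2. Does that apply to her run?

It does not. Her bottle holds no cerium salt, so no oxide can form, and both liquids remain below their boiling points. She should use the single pump as planned, collecting in a vented vessel in the hood. Water would only create an emulsion that interferes with her spectrum.

Question 3. How should she obtain her answers?

The ordinary formula, t = πr²L/Q, is appropriate. A radius of 0.05 cm and a length of 300 cm give 2.36 mL, or about 70 seconds at 2 mL/min, shortened a little by thermal expansion. She should discard the first few reactor volumes, then compare the cooled effluent's spectrum with the original.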